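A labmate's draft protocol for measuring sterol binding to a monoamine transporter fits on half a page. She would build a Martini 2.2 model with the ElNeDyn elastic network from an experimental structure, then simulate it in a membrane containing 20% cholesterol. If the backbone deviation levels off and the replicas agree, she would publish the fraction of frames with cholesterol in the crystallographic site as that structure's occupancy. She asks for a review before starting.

Most people would check the backbone and count frames, just as she proposes. Backbone deviation does not measure side-chain orientation, however, and replicas can agree while sharing the same altered site. In monoamine transporters modeled this way, a core-facing tyrosine swings into the membrane and binding at that site changes considerably.

She should identify the equivalent of Y274 in the human dopamine transporter and restrain it inward from the start of equilibration through production. The first thing to try is a harmonic distance restraint from its outermost bead to a core backbone bead it points toward. The atomistic structure, mapped to beads, supplies the target distance, and 1000 kJ/mol/nm² is a reasonable starting stiffness. She should plot that distance over each run to confirm that the residue stays inward.

With the tyrosine inward, the site is occupied roughly half the time or more at 20% cholesterol, though how closely that matches real membranes remains open. She must tune the stiffness only to reproduce the orientation. Approve the protocol with this addition, and keep her original runs so that she reports both occupancies.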